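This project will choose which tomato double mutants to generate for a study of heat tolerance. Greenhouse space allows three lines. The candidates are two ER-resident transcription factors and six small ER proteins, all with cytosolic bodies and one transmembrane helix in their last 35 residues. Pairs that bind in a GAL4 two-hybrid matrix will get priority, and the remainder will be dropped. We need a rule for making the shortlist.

Pairs will be ranked using full-length proteins, with GAL4 domains fused N-terminally and anchors retained. Such fusions can report selective binding, whereas removing an anchor can erase the signal and eliminate the best candidates. Deletions ending before the helix will run alongside, singly and together, in both orientations, with expression checked. A pair qualifies if it grows under histidine and adenine selection while empty-vector and unrelated tail-anchored ER controls do not. Failure after truncation will never disqualify it. Because precedent is limited, co-immunoprecipitation in plants will precede mutant production.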